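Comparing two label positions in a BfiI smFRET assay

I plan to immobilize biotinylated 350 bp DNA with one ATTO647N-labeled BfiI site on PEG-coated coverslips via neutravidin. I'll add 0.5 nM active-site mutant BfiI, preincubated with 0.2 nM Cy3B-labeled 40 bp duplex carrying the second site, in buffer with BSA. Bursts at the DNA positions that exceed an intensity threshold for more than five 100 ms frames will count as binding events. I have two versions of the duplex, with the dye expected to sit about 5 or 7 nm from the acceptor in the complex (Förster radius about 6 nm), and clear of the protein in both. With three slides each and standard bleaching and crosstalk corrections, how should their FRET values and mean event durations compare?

I begin with the Förster relation, which for a 6 nm radius gives efficiencies of about 0.75 at 5 nm and 0.28 at 7 nm. Both dyes are clear of the protein and the recognition site is unchanged, so I see no reason for the complexes to differ in stability.

Could nonspecific encounters make up many of the bursts? They would have to coincide with a mapped DNA and last at least 0.6 seconds. With only 0.2 nM labelled duplex on PEG with BSA, chance sticking should be rare, and most nonspecific DNA contacts should be shorter than that. Survivors would generally have almost no FRET, because they would lie far from the acceptor. They would need to be a substantial fraction to blur the comparison, which seems unlikely, and an anchored DNA lacking the site would measure them.

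I also wonder whether the threshold treats both versions equally. Applied to one channel, it could miss or fragment events from whichever version is dimmer there. Applied to the corrected sum of donor and acceptor signals, it should be nearly independent of FRET, so I would use that. FRET also changes how quickly each dye bleaches, but that matters only if bleaching competes with dissociation, and your correction covers it if determined for each version.

I expect clearly different FRET values, roughly 0.75 and 0.3, with some shift from linker flexibility, and essentially equal mean event durations. Both means will exceed the true mean lifetime because short events are excluded, but by the same amount.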